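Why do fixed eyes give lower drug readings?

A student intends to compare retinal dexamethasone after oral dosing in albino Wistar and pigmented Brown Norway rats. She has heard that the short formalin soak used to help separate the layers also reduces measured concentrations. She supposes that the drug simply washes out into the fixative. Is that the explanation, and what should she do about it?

The reduction is real, but its cause is unsettled. Leaching is one possibility, and swelling, which spreads the same drug through more tissue weight, is another. In albino rats, fixation halves dexamethasone concentration in the combined retina, pigment epithelium, choroid and sclera. In pigmented rats the fall is about 30%, near the limit of accepted assay variation. A single correction for both strains would therefore distort her comparison.

She should still fix, using 2 mL of 10% neutral buffered formalin per eye for 90 minutes at room temperature. This delivers retina almost free of the pigmented layer, which fresh dissection seems to do less well.

For each strain, she should take about three dosed rats, fix one eye of each, and process the other fresh, keeping the posterior segments whole. Heavier fixed samples point to swelling, while smaller drug amounts with drug in the formalin point to leaching. Neither establishes recovery from retina alone. In either case, she should present approximate retinal concentrations from fixed eyes, with each strain's own bias beside them.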